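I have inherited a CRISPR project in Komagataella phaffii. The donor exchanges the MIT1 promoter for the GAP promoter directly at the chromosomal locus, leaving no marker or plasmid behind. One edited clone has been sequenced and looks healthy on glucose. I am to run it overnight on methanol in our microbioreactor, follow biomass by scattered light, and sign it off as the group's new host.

However clean the edit, it leaves one GAP-driven copy as the only source of Mit1. Methanol normally turns MIT1 up sharply, whereas GAP output may drop. I should therefore expect less AOX1 and DAS transcript and slow growth, and one night of biomass readings won't explain either.

I need verified two-copy and perhaps three-copy derivatives, with a native-promoter control beside them. I'll book the instrument for several days and reserve wells for sampling. Before the shift and hourly for four hours, I'll measure MIT1, AOX1, DAS, and FLD1 against ACT1, calibrating everything to the glucose-grown control. The MIT1 level to aim for is that control's level after induction.

Scattered light cannot show formaldehyde, so I'll also run Nash assays on supernatants. A short peak is fine, but a lingering one suggests that production is outrunning removal.

I'll recommend the fewest copies that match control growth and clearance. Two may do, though that rests on few strains. Even then, I shouldn't expect a normal response to methanol concentration. If the group needs that, we keep the original promoter.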